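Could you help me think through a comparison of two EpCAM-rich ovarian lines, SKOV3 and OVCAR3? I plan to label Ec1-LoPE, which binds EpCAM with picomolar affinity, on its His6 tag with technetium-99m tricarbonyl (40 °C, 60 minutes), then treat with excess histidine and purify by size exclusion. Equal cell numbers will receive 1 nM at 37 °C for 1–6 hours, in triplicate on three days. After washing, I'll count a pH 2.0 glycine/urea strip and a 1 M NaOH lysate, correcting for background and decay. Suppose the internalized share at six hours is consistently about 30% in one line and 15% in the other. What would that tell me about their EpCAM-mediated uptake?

I first wonder whether the counts really follow EpCAM, since free technetium or sticky protein could end up in the lysate, which also collects material from the plastic. To turn 15% into 30%, though, entirely acid-resistant background would have to supply about 18% of one line's counts. That seems unlikely. Histidine challenge and size exclusion remove loosely bound label, and 1 nM strongly favours picomolar binding on EpCAM-rich cells. Fluid uptake of roughly a picolitre would bring in only about 600 molecules per cell, against plausibly hundreds of thousands bound. Excess unlabelled Ec1 would confirm this cheaply.

Next I consider the strip, which could leave tightly bound protein behind or leak internal label. However, pH 2 with urea is harsh enough to disrupt most protein binding, and brief, cold treatment generally preserves the internal pool. Both lines present the same epitope, so I wouldn't expect a fifteen-point difference from stripping.

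Finally, LoPE inhibits protein synthesis and could affect the lines unequally. Over six hours, uptake mostly uses existing receptors and machinery, and substantial cell loss generally comes later, so I expect a minor effect.

I would conclude that the 30% line internalizes and retains about twice as large a share of its EpCAM-bound Ec1-LoPE by six hours, with most remaining on the surface in both. Because this label tends to stay inside after protein degradation, that approximates cumulative uptake, net of recycling. I'd compare lysate counts per cell for absolute uptake, since the share alone establishes neither that nor delivery to the cytosol.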